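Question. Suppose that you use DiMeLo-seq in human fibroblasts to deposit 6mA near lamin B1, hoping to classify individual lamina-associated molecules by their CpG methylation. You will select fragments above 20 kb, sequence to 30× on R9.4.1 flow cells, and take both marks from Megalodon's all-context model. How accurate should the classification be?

Model answer. One modification is being inferred from a signal that a second also alters. A classifier may report each well alone yet fail when they coincide, probably because the combined signal is unfamiliar to it.

Here 6mA disturbs the current around CpGs, and this model loses much of its CpG accuracy. Classification will be least reliable on the heavily labelled molecules, which are the ones of interest. Whether they will look too methylated or too unmethylated cannot be predicted.

CpGs should instead be called with Nanopolish or nanoHiMe, hidden Markov model callers that stay accurate on such reads, even though Nanopolish does not model 6mA. Accept log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated, excluding the rest. Call 6mA separately in windows of about 50 bp, then join the calls by read and position.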